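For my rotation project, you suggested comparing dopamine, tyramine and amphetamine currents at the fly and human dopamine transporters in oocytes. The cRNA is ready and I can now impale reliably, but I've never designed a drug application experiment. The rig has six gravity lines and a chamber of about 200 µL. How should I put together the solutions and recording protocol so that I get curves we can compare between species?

Run one drug's full curve per oocyte, normalised to a saturating dopamine response in the same cell, so that expression differences cancel.

1. Use one line for ND96, one for reference dopamine (start at 100 µM) and four for test concentrations. Pilot 0.1, 1, 10 and 100 µM, then choose eight half-log steps around each EC50, flushing and refilling midway.
2. Make dilutions daily and protect dopamine from light. Include 100 µM ascorbate in every solution to slow oxidation, and check the pH.
3. Match flows at about 4 mL/min, and check exchange with dye. Expect roughly 10 seconds.
4. Hold at −60 mV. Apply ascending concentrations for 30 seconds or until steady, washing for at least two minutes. Amphetamine washes out slowly, so apply it cumulatively if necessary, in both species.
5. Give reference dopamine before and after, rejecting runs with over 20% drift. For amphetamine, rely on the first reference.
6. Test uninjected oocytes at the top concentrations.
7. Collect about six oocytes per drug and species from at least two frogs, alternating species each day.

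Fit each oocyte separately, then compare log EC50 and maximum relative to dopamine. These describe currents, which need not track uptake.

Spend your first day on dopamine alone. Currents are often only tens of nanoamps, and fly DAT may give less. If they're too small, allow more expression time or use −80 mV for both.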